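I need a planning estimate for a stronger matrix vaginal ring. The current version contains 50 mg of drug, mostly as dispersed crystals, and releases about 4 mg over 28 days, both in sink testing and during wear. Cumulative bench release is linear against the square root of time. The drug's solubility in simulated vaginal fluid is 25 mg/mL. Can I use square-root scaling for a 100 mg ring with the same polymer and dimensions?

The vagina contains roughly 0.5–0.75 mL of fluid, so it is worth asking whether a ring could saturate it. With poorly soluble drugs, this can apparently happen despite continuous absorption. Delivery then levels off with loading even though sink curves separate. Overlapping aqueous curves warn of that situation, which calls for a separate slowing factor for each loading, calibrated from residual drug in worn rings.

At 25 mg/mL, however, your drug would need about 12–19 mg to saturate that volume. That exceeds the entire month's release, even with no absorption at all. The matrix controls delivery, as the agreement between your bench and wear figures also suggests.

Go ahead with the usual scaling:

Q2 = Q1 × √(loading2/loading1) = 4 × √(100/50) ≈ 5.7 mg over 28 days.

This assumes that loading remains well above the drug's solubility in the polymer, which fits your mostly crystalline dispersion. The new ring will also be far from depletion. Plan on about 40% more delivery, and check the first batch with your routine sink test.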